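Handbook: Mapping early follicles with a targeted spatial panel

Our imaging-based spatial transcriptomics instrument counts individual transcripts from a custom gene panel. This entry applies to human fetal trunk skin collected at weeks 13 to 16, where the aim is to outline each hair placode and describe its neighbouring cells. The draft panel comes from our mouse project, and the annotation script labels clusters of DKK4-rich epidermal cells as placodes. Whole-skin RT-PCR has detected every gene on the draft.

1. Change the script to identify placodes by EDAR, FGF20 and SHH. These work in human skin and confirm RNA preservation. DKK4 stays at background in uncultured human fetal placodes, even though other WNT targets are expressed, so the draft rule would miss them. RT-PCR can detect amounts far too small to map.

2. Review human expression data before ordering, because missing probes are hard to add later. Inspect raw counts and positive fractions. Multiply average log2 fold change by the ratio of the fraction positive in placode to that in interfollicular epidermis. Scores above 1.5 nominate candidates for confirmation in tissue.

3. Reconsider each remaining mouse marker. BMP2 and LEF1 transfer well, but human placodes have increased EDA, reduced KRT14 and no KRT17 enrichment. SOX2 misses the earliest dermal condensates.

4. Fix mapping samples without culturing them, since even overnight culture induces weak DKK4. Check the youngest blocks for placodes, which reach the trunk around weeks 13 to 14.

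5. Make a human positive control, because signal from other genes cannot validate the DKK4 probes. Keep fresh skin on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Prepare a vehicle explant alongside it.

6. Image native skin and both explants together, with embryonic mouse skin on its own species-matched panel for comparison. Signal should be undetectable in native skin, weak after vehicle, clearly raised after stimulation and strong in mouse.

7. Record DKK4 as below detection only when stimulated tissue is positive and EDAR-positive native placodes match negative-probe background. Blank stimulated tissue means that the probes and stimulation need checking.

Keep these controls when changing instruments, as the supporting evidence is narrow and covers only first- and second-trimester skin. Background counts leave trace expression, brief expression and function unresolved.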